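Does a suppressor that works in most cells work in all of them? Fly geneticists use the repressor Gal80 to keep everything dark except chosen groups of cells. With one common eye driver, the larval optic nerve fluoresces regardless, for unknown reasons, and can pass for a misrouted axon. Whenever silence is assumed, activity that escapes gets credited to something else.

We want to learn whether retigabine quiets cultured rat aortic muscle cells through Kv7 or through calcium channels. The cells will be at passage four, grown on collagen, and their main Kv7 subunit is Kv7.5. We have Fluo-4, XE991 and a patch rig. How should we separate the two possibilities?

Applying XE991 and seeing what survives would also assume silence. The blocker corresponds to Gal80, and Kv7.5 to the escaping nerve, so a real Kv7 response could be assigned to calcium channels. Unlike the nerve, however, this remainder can't be recognised by eye and must be measured.

The customary 10 µM XE991 can leave about 60% of Kv7.5 current. Retigabine can lift partly blocked Kv7.5-containing channels above baseline, although it barely rescues Kv7.4. Findings vary between labs, so test your cultures.

1. Under voltage clamp, record Kv7 current in vehicle (Iv), 10 µM XE991 (Ix), and XE991 plus 10 µM retigabine (Ir).
2. Calculate (Ir − Ix)/(Iv − Ix), where one means full rescue.
3. Repeat with more complete block, which should weaken rescue through Kv7.
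4. Suspect calcium channels only if retigabine still quiets the cells after near-complete block is verified.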